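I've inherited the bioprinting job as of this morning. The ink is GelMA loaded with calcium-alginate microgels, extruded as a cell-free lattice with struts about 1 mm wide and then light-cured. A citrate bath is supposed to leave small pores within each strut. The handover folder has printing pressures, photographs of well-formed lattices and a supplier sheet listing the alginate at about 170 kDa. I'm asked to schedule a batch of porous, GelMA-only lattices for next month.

Where does the alginate go once citrate takes its calcium? The lattice openings bring the bath to each strut, but a buried chain must still cross cured GelMA. At 170 kDa, I should expect some to remain after two days, however good the print looks.

So my first booking is the hotplate. I'll stir 20 mg/mL alginate in water, covered, at 80 °C for three days to bring it near 16 kDa. Dialysis against water with a 3.5 kDa membrane and freeze-drying come next. I'll keep the batch small, since drying 20 g takes over a week. Then I can remake the microgels, recheck printability and give the cured lattices 48 hours at 37 °C in 55 mM sodium citrate in PBS before rinsing.

This hasn't worked uniformly across labs, and what holds for thin discs may fail at my thick strut junctions. I'll print fluorescein-labeled pilots from shortened and original alginate and image the junction centers before and after the bath. If the shortened material lingers, I'll extend the bath and have its molecular weight measured.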